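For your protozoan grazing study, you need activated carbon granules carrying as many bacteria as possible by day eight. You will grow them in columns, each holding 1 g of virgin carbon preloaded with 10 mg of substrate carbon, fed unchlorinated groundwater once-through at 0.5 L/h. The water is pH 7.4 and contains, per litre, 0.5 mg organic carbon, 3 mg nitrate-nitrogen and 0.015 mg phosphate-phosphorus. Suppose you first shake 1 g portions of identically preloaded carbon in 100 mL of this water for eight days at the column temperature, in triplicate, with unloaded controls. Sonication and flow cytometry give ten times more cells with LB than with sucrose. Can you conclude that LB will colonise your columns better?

A shaken batch predicts a column only if the same thing limits growth in both. Temperature, water and preloading are matched, and replication with unloaded controls makes counting noise or background particles an unlikely source of a tenfold difference. The amount of water each gram of carbon encounters, however, is very different, so a nutrient budget is needed.

Assuming a yield of about 40%, 10 mg of substrate carbon could produce 4 mg of biomass carbon. At typical bacterial composition, this requires roughly 1 mg of nitrogen and 0.1 mg of phosphorus. The flask's 100 mL supplies 0.3 mg of nitrogen and just 0.0015 mg of phosphorus. Sucrose contains neither, so the water provides only one or two per cent of the phosphorus needed to exploit it. Phosphorus-thrifty cells or traces leached from the granules could narrow that gap, but cannot be assumed to close it. LB brings its own nitrogen and phosphorus in tryptone and yeast extract. It could therefore win tenfold in the flask simply by supplying the missing nutrients.

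Each column receives 0.5 L/h for 192 hours, or 96 L, containing 288 mg of nitrogen and 1.44 mg of phosphorus. Capturing about a tenth of that phosphorus would support full use of the sucrose. The shortage that handicaps sucrose in the flask may thus largely disappear under flow. Flow also removes desorbed substrate that a flask retains, and delivers 48 mg of groundwater organic carbon, some of it usable. These effects could shrink or reverse the difference, although they do not establish that sucrose would win.

The conclusion therefore does not follow. There is a substantial risk that the batch result reflects phosphorus starvation peculiar to the flask. The preload should be chosen by comparing LB and sucrose in replicate columns at the intended flow, counting attached cells on day eight.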